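Element-sensitive X-ray scattering is meant to count the metal ions bound per peptide in an aggregate. I read that with excess metal salt the count can come out far too high, probably because salt accumulates inside, where subtracting a salt solution misses it. Chemical analysis of washed aggregates provides the check. What I take from this is that a total can have contributors which the blank never contains.

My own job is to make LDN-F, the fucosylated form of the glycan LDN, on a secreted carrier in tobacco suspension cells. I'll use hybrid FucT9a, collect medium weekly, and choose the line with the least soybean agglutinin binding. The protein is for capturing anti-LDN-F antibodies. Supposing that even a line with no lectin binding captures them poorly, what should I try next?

My total is vanished binding, all booked as LDN-F, just as all the metal gets booked as bound. The lectin needs exposed GalNAc, so branches lacking that sugar would be my trapped salt. I could be overrating the product and blaming the capture conditions. Washing won't help me, since the impostor would be attached to the protein.

In Nicotiana benthamiana, FucT9a eliminates binding yet gives limited LDN-F and substantial fucosylated terminal GlcNAc. Schistosome FucTD and FucTE suppress binding too, but give mostly LDN-F without that side product. For my cells this is only a suspicion.

So I'll try FucTD beside FucT9a, release the glycans with PNGase A, and record mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Both fucosylated products should survive, 203 Da apart. I'll choose the enzyme by LDN-F's share of total intensity after digestion.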